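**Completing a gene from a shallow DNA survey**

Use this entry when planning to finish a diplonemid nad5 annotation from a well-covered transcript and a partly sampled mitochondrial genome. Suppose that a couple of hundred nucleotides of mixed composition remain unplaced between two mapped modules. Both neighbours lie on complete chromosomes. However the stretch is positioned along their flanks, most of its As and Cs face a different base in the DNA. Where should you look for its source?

1. Consider what kind of gap this is. A short unplaced stretch can fit an adjoining flank once A-to-I and C-to-U editing is taken into account, and may simply be the end of that neighbour. Those edits yield G and T in cDNA, and appended uridines yield only T. None can explain mismatched As and Cs throughout a long stretch, so go ahead with the usual search for a missing module.
2. Search every contig, including those dropped for low coverage, because assembly filters can discard a rare chromosome. Tolerate the two editing substitutions, since the missing piece could carry edits of its own.
3. Search the raw DNA reads in the same way, because a chromosome can be represented by too few reads to assemble.
4. If nothing turns up, sequence more mitochondrial DNA. A shallow survey can miss a chromosome entirely.
5. Compare RNA reads with any candidate locus, because unspliced copies bearing its flanks identify a precursor. Once you have a unique match and that precursor, annotate the new module.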